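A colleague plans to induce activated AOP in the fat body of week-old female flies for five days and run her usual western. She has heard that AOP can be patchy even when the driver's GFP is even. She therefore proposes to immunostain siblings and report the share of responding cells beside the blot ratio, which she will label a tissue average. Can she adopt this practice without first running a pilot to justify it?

Yes. In adult female fat body, a driver that expresses GFP everywhere gives strong nuclear AOP in only around a quarter of cells, even when bulk RNA and protein rise sharply. A western averages those cells together, whereas staining AOP shows which ones respond.

She should use several animals with and without inducer, select nuclei by DAPI to include the dim ones, and see how the count moves with her intensity cutoff. That gives the fraction for her own conditions. She should go ahead and add the stain to this experiment.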